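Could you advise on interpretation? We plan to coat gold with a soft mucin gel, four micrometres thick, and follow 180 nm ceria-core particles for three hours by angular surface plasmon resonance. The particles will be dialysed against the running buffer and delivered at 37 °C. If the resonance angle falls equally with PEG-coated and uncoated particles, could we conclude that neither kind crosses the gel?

A refractive index mismatch between sample and buffer would be most people's concern, but your dialysis takes care of that.

My concern is that you are detecting an addition against a background that is free to change. If the host material thins while something enters it, a measure of their total can decline despite successful entry.

Your angle reports mucin and particles together within a few hundred nanometres of the gold. Swelling could outweigh particle arrival there, leading you to abandon a coating that works. For mucin this is only a suspicion. In bacterial biofilms, though, penetrating and non-penetrating particles alike can give about eight hours of falling angle, probably through loosening.

I would therefore draw no conclusion from those angles. In biofilms, the better early sign is a rise in reflectivity at the plasmon minimum, as particles scatter light near the metal, and I would try it here. Keep the scans unscaled, fit the bottom of each dip, and plot its change since injection, minus that of a particle-free gel. Don't count on a waveguide feature, which may fade. Crossing should give a sustained climb that exceeds the spread among replicates. Check that reading with confocal depth images of both formulations, since a rearranging gel could also make the dip shallower.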